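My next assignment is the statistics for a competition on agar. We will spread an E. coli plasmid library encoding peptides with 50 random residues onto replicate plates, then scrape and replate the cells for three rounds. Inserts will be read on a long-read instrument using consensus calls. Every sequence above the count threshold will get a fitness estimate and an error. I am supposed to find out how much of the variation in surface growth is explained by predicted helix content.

Distinct sequences in these libraries can be close relatives, even when they pass the count threshold in every replicate. Using plates and long reads gives me no reason to treat them as independent. One family can hold around a fifth of the sequences, and if its members grow alike, it could drag my regression line while making it look precise.

I'll therefore begin with single-linkage clustering on Hamming distance, counting mismatched residues in the flanks as well as the random stretch. Among cutoffs from 6 to 29, I want one where family membership is stable. Both totals, sequences and families, will go in my report.

For the slope, I'll include family as a random effect. For R², I'll set w = 1/SE² from each fitness estimate, average fitness and helix content within families as Σwx/Σw, and weight each resulting point by Σw.

That still leaves a large family with considerable pull, so I'll also fit just the highest-weight member of each. If the association holds there, I'll present it as a trend across detectable families. If it disappears, I'll report that a general helix effect is unconfirmed.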